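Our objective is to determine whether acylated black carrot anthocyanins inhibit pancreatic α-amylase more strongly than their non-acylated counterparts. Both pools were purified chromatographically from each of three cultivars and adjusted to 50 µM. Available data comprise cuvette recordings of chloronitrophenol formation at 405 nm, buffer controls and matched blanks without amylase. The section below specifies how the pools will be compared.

Absorbance can overstate chloronitrophenol formation in the presence of purified black carrot pigments, concealing inhibition even after blanking. Evidence across laboratories is uneven, so apparent nulls will be verified calorimetrically before ranking.

One injection will deliver amylase (5 nM final) into 1 mM substrate, with each pool at 0, 50 or 100 µM. After the reaction finishes, baseline-corrected power divided by total heat, times initial substrate concentration, will give the rate. If heat alone reveals inhibition at 50 µM, all pools will be compared that way.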